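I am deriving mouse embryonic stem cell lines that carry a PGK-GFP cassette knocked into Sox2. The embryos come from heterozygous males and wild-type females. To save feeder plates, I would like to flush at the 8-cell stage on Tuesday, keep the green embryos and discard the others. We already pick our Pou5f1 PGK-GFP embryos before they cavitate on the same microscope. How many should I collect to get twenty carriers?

Collect about forty, plus spares, but keep them all on Tuesday. Although PGK is called constitutive, a knocked-in copy can stay dim until the embryo strongly transcribes the host gene. That means around eight cells for Pou5f1, but the blastocyst stage for Sox2, so your plan could discard nearly every carrier. Culture to about embryonic day 4.5 and select against wild-type controls, expecting half to be green. Evidence for this timing is limited, so genotype a few bright and dark embryos before you start discarding routinely.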